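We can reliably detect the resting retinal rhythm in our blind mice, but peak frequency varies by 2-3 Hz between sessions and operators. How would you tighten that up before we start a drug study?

I'd start with temperature and anaesthetic depth, since both can shift the rhythm and both tend to vary between operators. Hold core temperature at 37 ± 0.5°C with a feedback pad, use one anaesthetic regimen dosed by weight, and record in a fixed window, such as 15 to 25 minutes after induction. With ketamine/xylazine, 80 to 100 and 10 mg/kg is usual, and I'd avoid top-ups before that window ends. Isoflurane is steadier for long sessions, but check first that your rhythm survives it, and omit benzodiazepines, which can suppress it. Urethane can slow the rhythm by several hertz and sharpen its peak, at least in rd1, so if any sessions used it, analyse them separately and see whether the spread shrinks.

Next, rule out the analysis by having everyone process the same files. If their answers differ, peak picking is part of the problem. Use one blinded script on at least three minutes of clean signal, with Welch spectra in 4 second windows and 50% overlap, giving 0.25 Hz bins. Fit the peak after removing the sloping background, because the tallest bin on a broad hump jumps around. Record ECG too, as the heartbeat falls in the same range and can be mistaken for the rhythm.

Then standardise the remaining details in a one-page checklist covering electrode and reference positions, warmed eye lubricant, lighting, adaptation time and time of day. Avoid pressing on the eye, since reduced retinal blood flow can alter the activity. Keep ages closely matched, as the rhythm can change while degeneration progresses.

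Before dosing, have two operators each record the same six mice twice, in balanced order and a few days apart. I'd aim for repeat measurements within about 0.5 to 1 Hz. A consistent operator offset suggests technique, while drift within a recording suggests temperature or depth. Use the remaining variance to set your group sizes.

If the spread persists, compare baseline and drug within the same session for a fast-acting compound, with time-matched vehicle controls. For chronic dosing, keep each mouse with one operator and balance treatments across operators. Measure band power as well, because a drug may weaken the rhythm without shifting its frequency.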